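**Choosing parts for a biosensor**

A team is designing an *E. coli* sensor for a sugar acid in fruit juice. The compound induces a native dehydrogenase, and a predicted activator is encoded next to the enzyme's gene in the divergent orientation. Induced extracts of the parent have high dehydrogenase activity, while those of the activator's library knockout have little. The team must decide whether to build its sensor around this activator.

Most people would first divide the mutant's activity by the parent's and take a small ratio as grounds to start cloning. However, a library deletion can extend into the adjacent gene or its promoter. Dependence then looks complete even if it is zero, and the sensor may be built around an irrelevant protein.

The choice of parts therefore begins with a map. Locate the homology arms of the knockout's construction primers in the parent genome. Compare the DNA between them with the current annotation on both strands, including the enzyme's coding sequence, ribosome binding site, promoter and regulator binding sites.

If any of these is damaged, the strain cannot settle the choice, even after cassette excision. Construct a deletion confined to the activator's coding sequence, preserve the intergenic region, and sequence the junctions. Assay it beside the parent and a dehydrogenase knockout. Provided background activity is equal across strains, the dependent fraction is (parent − clean activator knockout) / (parent − dehydrogenase knockout).

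A large fraction, together with rescue by the activator alone on a plasmid, justifies trying it in the sensor.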